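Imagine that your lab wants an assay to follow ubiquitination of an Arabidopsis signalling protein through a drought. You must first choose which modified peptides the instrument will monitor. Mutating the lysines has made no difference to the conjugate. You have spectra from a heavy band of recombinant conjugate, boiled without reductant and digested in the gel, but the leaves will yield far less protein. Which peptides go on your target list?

Diglycine on cysteine or serine can survive boiling, electrophoresis and trypsin in identifiable amounts when conjugate is plentiful. So search those spectra for 114.0429 daltons on cysteine, serine and threonine too, or you may miss your target. The evidence is slim, so confirm survival using a charged E2 and its active-site serine mutant, without thiol reductants. Your leaf samples cannot afford the losses that heat and long alkaline incubations cause. Denature them in SDS at room temperature, and before believing a negative, consider a brief pH 5 digest, tested first on those standards.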